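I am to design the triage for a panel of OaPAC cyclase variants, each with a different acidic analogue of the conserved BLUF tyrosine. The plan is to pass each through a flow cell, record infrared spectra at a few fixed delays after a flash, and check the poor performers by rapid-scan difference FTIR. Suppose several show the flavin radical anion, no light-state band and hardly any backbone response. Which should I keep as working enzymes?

I can't sort them on those readings. In this protein, 2,3-difluorotyrosine at position 6 gives a stalled appearance with near-wild-type catalytic efficiency in continuous light. Still more acidic analogues look stalled too, and have no detectable activity. My screen could put both kinds in the same bin.

The FTIR looks like a second opinion, but the working enzyme can give weak backbone signals as well. The reason hasn't been pinned down, and I have no grounds to think a flow cell or faster scanning cures it.

So every poor performer gets a cyclase assay at saturating ATP, once in darkness and once under steady blue light, beside wild type and a blank without enzyme. That costs little next to the laser time. I'll also look for a flavin red shift during sustained illumination. Even a small one would be encouraging, though the evidence is too thin to use it as a filter.

I'll keep everything that turns over above the blank, note whether light stimulates it, and set aside only those that stay at blank level while wild type responds.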